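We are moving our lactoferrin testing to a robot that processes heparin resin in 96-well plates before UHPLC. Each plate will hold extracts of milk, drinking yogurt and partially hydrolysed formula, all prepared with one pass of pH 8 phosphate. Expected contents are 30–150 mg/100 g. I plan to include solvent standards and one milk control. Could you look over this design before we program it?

Your only matrix control is milk, yet the plate includes hydrolysed formula. Plain phosphate commonly performs well, but recovery from that formula differs sharply among laboratories for untested reasons. A robot can repeat a large loss precisely while the milk control passes.

Give every product its own paired portions, one spiked before extraction and one untouched. Start with two warm extractions in 0.2 M phosphate, pH 8, and have the software flag any product for which 100 × (spiked − unspiked)/added is below 90. A further spike into finished extract will help separate extraction losses from resin losses.

For flagged products, provide a reservoir of fresh pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Capture withstands this urea level. Avoid screening only one additive per well, which can miss their joint effect, and hold the pH, since recovery with them declines towards 8. Allow two or three extraction cycles below 100 mg/100 g.

The evidence for this buffer is from one laboratory, so verify standard binding and product recovery on your plates.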